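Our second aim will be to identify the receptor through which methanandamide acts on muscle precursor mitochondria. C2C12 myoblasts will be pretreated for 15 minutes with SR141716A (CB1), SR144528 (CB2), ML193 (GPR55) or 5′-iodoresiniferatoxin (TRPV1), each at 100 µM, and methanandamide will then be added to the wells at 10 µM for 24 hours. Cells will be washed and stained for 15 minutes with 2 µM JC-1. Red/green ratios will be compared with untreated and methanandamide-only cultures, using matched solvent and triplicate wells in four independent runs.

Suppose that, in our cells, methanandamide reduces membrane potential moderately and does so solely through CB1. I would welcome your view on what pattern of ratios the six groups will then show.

Your design depends on each antagonist blocking its receptor while leaving mitochondria otherwise alone, and my concern is the concentration. SR141716A, SR144528 and iodoresiniferatoxin act at nanomolar concentrations, and ML193 at roughly submicromolar to low micromolar ones. At 100 µM, these lipophilic compounds will lose selectivity, accumulate in membranes and may precipitate. SR141716A in particular can impair mitochondria and kill cultured cells in the tens of micromolar range.

Because the antagonists remain in the wells, exposure lasts 24 hours. Serum binding will lower their free concentrations, but probably not enough to make this safe. Since methanandamide's effect is only moderate, even moderate antagonist toxicity would erase the rescue. Matched solvent cannot reveal that, and you have no antagonist-only groups.

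I would therefore expect untreated cells to have the highest ratio and methanandamide alone to give a moderately lower one. The SR141716A group will probably fail to recover and fall below methanandamide alone, possibly with substantial cell loss, even though CB1 is blocked. The SR144528, ML193 and iodoresiniferatoxin groups should lie at or below methanandamide alone, in an order I cannot predict. You could thus wrongly exclude CB1.

I would titrate each antagonist alone for JC-1 ratio and viability, starting around 0.1 to 1 µM, or 1 to 5 µM for ML193, then include antagonist-only wells and an FCCP control. At tolerated doses, SR141716A alone among the four should restore the ratio towards untreated values.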